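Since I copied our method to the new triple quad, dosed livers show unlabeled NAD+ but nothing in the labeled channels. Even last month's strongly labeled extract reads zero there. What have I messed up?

Most likely the labeled transitions copied over incorrectly. The old extract points to the method, and visible unlabeled NAD+ shows that the chromatography and source work. Check these in order, using that extract.

1. Compare precursor and product masses with the original method. In positive mode, unlabeled NAD+ is 664.1, and the usual 136 and 428 fragments contain no nicotinamide. A nicotinamide label therefore shifts only the precursor, and shifting both can erase the signal. With a d4 ring tracer, include 667.1, because redox cycling removes one deuterium.

2. Open the raw traces. If peaks are there, fix the processing method's channel assignment, retention window, threshold or qualifier ratio. This needs no new injection.

3. Confirm that the labeled channels are enabled and share the working channel's polarity, acquisition window, collision energy and voltages. It is easy to update only the unlabeled row.

For a quick rebuild, duplicate the working row, change only the necessary masses and run it unscheduled. Add 665.1 to 136 as a control, since natural isotopes give that signal in any NAD+ sample.

If it still reads zero, scan m/z 660 to 680 across the peak, then take a product scan of the labeled ion and use the masses you see. Hold the remaining livers until the old extract gives last month's labeled fraction.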